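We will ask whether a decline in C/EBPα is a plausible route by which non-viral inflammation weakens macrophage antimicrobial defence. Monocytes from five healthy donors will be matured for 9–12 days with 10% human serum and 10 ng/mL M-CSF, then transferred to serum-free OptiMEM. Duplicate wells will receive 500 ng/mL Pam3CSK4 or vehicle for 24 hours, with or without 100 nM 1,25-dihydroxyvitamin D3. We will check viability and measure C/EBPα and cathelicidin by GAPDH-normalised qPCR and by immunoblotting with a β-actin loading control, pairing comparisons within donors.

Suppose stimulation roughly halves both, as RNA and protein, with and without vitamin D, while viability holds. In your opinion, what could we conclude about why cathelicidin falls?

I first wonder whether the halving is real. GAPDH normalisation suits cells whose metabolism stays steady, whereas TLR-stimulated macrophages can increase glycolysis. A doubling of GAPDH would make both transcripts appear halved. Likewise, a lysate blot works best for proteins that stay inside cells, and cathelicidin is secreted. But neither effect explains C/EBPα protein halving against β-actin, so I would need several similarly sized artefacts to coincide. A real decline is much likelier, and GAPDH Ct values at equal RNA input would readily check that.

Could induced interferon-β be suppressing cathelicidin independently? It would have to reach a substantially active concentration, yet Pam3CSK4 signals through TLR2/1 and MyD88 and is a poor interferon inducer in human macrophages compared with TLR3 or TLR4 agonists. I think it is unlikely to be the main explanation.

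That leaves me asking whether one decline causes the other. C/EBPα can activate the cathelicidin promoter, so the link makes sense. However, TLR2 changes many regulators within 24 hours, and parallel suppression would give exactly the same measurements.

I would conclude that Pam3CSK4 lowers cathelicidin expression, at least partly at the RNA level, without appreciable cell death, and that active vitamin D does not prevent the proportional fall. Deficient vitamin D activation is therefore a poor explanation. Loss of C/EBPα is a plausible route, as proposed, but remains unproven as the cause. To establish that, I would maintain C/EBPα expression during stimulation and look for cathelicidin rescue, adding a killing assay before claiming weakened defence.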